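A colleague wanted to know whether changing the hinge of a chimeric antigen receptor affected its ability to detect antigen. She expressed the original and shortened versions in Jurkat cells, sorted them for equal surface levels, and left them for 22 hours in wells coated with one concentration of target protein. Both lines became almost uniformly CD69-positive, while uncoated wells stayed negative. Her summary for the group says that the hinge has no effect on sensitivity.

The experiment shows that both constructs work, but it ran too long to support her conclusion. Once the faster line approaches maximum CD69, the slower one can close the distance. Two nearly saturated samples say little about how efficiently either receptor signals.

She should repeat the stimulation with a harvest near 4 hours. That suggestion comes from sparse evidence with ordinary T cell receptors, so these constructs need their own check at 2, 4, 6 and 20 hours. The useful window is where the better responder is clearly positive and still gaining signal.

At that time, she should test a dilution series of coating protein in triplicate, recording CD69 intensity alongside the percentage of live cells responding. Uncoated wells and untransduced cells will define background. Assuming her lines retain CD3, equally brief anti-CD3 stimulation will reveal whether one is simply less responsive overall.

The figure to report is the weaker construct's required concentration divided by the stronger's at matched CD69. If it is near one, an earlier sample should precede any claim of equivalence.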